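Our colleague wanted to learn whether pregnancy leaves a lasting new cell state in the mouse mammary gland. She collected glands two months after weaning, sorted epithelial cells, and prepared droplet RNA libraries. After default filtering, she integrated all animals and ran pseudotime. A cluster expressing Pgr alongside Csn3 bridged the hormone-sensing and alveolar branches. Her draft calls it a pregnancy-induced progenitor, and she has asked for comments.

Digested epithelium often contains neighbors that never came apart, and each such pair is sequenced as one cell. Even sorted preparations can have estimated doublet rates of roughly three in ten. Filters based on loading allow only for coincidence, so this bridge may consist of pairs.

I recommend returning to the unintegrated samples and clustering each one. The key comparison is with a synthetic mixture: take mean normalized expression in each parent branch, add the two profiles, and halve the result. Does the bridge correlate with this at 0.99 or more, and more closely than with either branch?

Then ask whether it exceeds both parents in UMIs and genes, lacks markers of its own, and collects DoubletFinder calls with a 20% expected rate, pN = 0.25, and a sample-specific pK sweep. Score cell cycle beforehand to protect dividing cells. If every answer is yes, report and remove it as putative doublets, merge the samples, and screen again at 10% before rerunning pseudotime.

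These practical thresholds cannot exclude rare real intermediates. The progenitor claim would need recurrence across digestion protocols, agreement with lineage tracing, and co-expression seen within individual cells.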